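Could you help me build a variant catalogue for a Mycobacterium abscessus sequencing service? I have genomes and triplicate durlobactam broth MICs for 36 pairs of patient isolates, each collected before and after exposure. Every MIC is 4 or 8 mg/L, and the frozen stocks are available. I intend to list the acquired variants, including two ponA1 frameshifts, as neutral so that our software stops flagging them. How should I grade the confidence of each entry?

Hold the neutral labels until you have agar MICs. Acquired durlobactam resistance can leave broth values within one dilution of baseline, even when PonA1 loss raises the agar value more than sixteenfold. Your software could end up ignoring the variants that matter most, and triplicates offer no protection against that.

1. Revive all 36 pairs, starting with the frameshifts. Resistance with intact ponA1 can also escape broth testing.
2. Prepare 7H10 agar with doubling durlobactam concentrations from 1 to at least 128 mg/L, plus drug-free wells.
3. Spot 15 µL at OD600 0.05, running each pair beside a susceptible reference. After five days at 37 °C, record the lowest concentration preventing visible growth.
4. Divide the later MIC by the earlier one. Count an independently confirmed rise of fourfold or more as reduced susceptibility.
5. Grade variants against those results, checking relatedness and remembering that variants acquired together cannot be individually blamed.

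Meanwhile, annotate the frameshifts as "suspected resistance" and the rest as "unresolved." The supporting evidence is from a single strain background, and the catalogue should make no claims about treatment outcomes.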